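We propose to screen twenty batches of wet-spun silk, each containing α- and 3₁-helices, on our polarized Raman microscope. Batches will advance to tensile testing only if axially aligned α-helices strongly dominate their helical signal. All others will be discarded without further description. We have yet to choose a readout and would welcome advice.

Reviewer's comment: The obvious readout, helical amide I, merges two structures, and merged responses of opposite sign can disappear. Axial α-helices polarize this band positively and axial 3₁-helices negatively, which is probably why an ordered silk can appear random.

That may well happen in some batches. However, it causes a wrong decision only if you must distinguish a balanced, aligned mixture from a disordered one, and your criterion rejects both. A batch strongly dominated by axial α-helices will remain clearly positive.

Use the ordinary amide I measurement. Fit the parallel and perpendicular spectra together, separating the 1658 cm⁻¹ peak from coil, sheet and turns. Calculate P = (I∥ − I⊥)/(I∥ + I⊥) from its heights, and advance the batches with large, reproducible positive values.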